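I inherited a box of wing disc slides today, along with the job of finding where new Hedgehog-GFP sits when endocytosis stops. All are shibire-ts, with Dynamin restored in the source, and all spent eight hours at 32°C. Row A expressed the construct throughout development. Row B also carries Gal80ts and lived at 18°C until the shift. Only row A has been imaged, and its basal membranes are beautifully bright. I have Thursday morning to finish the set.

I could reuse that basal plane, but row A had a gradient before the block. Its outlines might be relocated old protein or simply more protein. Only row B isolates what was made during the block, and there I should expect apically biased puncta, some basolateral ones, and no basal membrane buildup. I'll take complete stacks through the lumen at 0.5 µm intervals and pick planes from XZ projections. The bias is qualitative, so I'll inspect every disc. If B shows continuous basal labelling, I'll check unshifted larvae for leaky expression.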